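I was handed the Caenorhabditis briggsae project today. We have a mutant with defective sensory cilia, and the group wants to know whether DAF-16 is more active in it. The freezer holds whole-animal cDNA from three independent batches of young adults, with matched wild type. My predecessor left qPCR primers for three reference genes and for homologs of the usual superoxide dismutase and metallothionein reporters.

Those primers alone could give me a false negative. C. elegans daf-10 mutants need DAF-16 for longevity, yet young adults mainly lower its repressed targets while sod-3 and mtl-1 stay flat. I'll add homologs of repressed genes such as dod-24 and dod-17, then average −ΔΔCt separately for each direction.

Other regulators could cause a fall, so I also need to see it shrink in a daf-16 null background, with a significant two-way ANOVA interaction on ΔCt. I can't assume these markers transfer between species. Since this mutant is uncharacterized, I'll check my choices genome-wide.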